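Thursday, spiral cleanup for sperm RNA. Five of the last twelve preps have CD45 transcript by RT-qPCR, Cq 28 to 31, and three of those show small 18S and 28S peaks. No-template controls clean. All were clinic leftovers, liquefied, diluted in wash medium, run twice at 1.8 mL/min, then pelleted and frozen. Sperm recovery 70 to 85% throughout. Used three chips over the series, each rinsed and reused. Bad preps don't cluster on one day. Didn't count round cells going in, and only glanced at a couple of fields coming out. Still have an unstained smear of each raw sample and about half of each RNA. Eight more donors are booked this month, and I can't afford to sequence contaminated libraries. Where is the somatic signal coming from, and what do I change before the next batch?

My best bet is leukocyte carryover from samples that started with high counts or were viscous. Viscous semen can send leukocytes out with the sperm for the first pass or two, despite dilution and good recovery. CD45 points to white cells, the rRNA peaks support somatic RNA, and a few cells suffice because each holds hundreds of times more RNA than a sperm. Chip reuse comes next.

I'll stain the twelve smears and compare leukocytes per hundred sperm with Cq, then check failures against chip and run order. I'll also repeat CD45 with no-RT controls to exclude genomic DNA.

Next batch, I'll count peroxidase-positive cells going in and out, use fresh chips, and add CD45 bead depletion for high counts. Liquefied samples dripping threads over 2 cm get a prewash or four passes. Before freezing, I'll lyse residual somatic cells (0.1% SDS, 0.5% Triton X-100, about 15 minutes on ice), piloting for RNA loss, then treating all eight alike. Only preps without CD45 or intact rRNA peaks get sequenced.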